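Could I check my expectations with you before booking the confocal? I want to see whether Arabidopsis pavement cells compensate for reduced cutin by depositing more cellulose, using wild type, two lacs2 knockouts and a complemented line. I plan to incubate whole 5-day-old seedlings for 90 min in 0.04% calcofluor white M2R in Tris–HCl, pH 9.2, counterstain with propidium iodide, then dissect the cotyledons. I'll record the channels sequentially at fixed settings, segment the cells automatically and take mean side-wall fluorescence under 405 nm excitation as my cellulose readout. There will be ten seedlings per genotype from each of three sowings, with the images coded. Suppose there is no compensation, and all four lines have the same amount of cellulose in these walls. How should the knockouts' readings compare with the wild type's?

Equal cellulose gives equal fluorescence only if the dye reaches the walls equally, so I start with its route. Calcofluor white M2R is a large, charged, water-soluble molecule. Because the seedlings are stained whole and dissected afterwards, it must reach the pavement cell walls mainly across the cuticle. An intact wild-type cotyledon largely excludes such dyes, whereas the cutin-deficient lacs2 cuticle is much more permeable. The mutation therefore controls delivery of the stain.

Could 90 minutes erase that difference? Only if the wild-type walls approached saturation in that time, which I think unlikely behind an intact cuticle. As designed, this is essentially a cuticle permeability assay, and the difference in access could easily exceed any realistic change in cellulose. Complementation would not expose the artefact, because it restores the barrier too. Nor would I normalise to propidium iodide, whose entry also depends on the cuticle.

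I also wonder about callose, which calcofluor binds. In unwounded pavement cell side walls it is a minor component, concentrated at plasmodesmata, so it would have to increase enormously to dominate the mean. That worries me much less.

I therefore expect both knockouts to read clearly brighter than wild type despite identical cellulose, with the complemented line near the dim wild-type level, exactly mimicking compensation. Before booking, I would change to fixed, cleared and permeabilised cotyledons, and use a staining time course to confirm that the signal plateaus in every genotype. Staining sections would bypass the cuticle altogether, and Pontamine Fast Scarlet 4B would be more selective for cellulose once access is equal. I would check any remaining difference with a chemical cellulose assay, remembering that this averages over the whole cotyledon.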